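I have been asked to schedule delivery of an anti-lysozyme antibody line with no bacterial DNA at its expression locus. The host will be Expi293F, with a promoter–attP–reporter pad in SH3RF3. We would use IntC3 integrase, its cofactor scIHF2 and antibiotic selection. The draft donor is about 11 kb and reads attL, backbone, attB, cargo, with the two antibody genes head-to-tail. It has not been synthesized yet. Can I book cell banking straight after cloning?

The customary schedule assumes that the integrase first joins the donor's two recombination sites, discards the backbone and inserts only the cargo. That would have me banking the wrong product. With this donor design and these cells and proteins, most selected, targeted clones take the full plasmid through attL:

promoter–attP–backbone–attB–cargo–attL–reporter.

My urgent decision is therefore the synthesis order. Deleting attL would give attB insertion, but the backbone would still enter. Any recognition sites for later excision have to be added now.

After selection, I will test the pool with a pad promoter primer paired separately with backbone and cargo-start primers, and sequence the products to distinguish attL entry from attB entry. An attB screen alone would miss the majority. Individual clones then need both junctions sequenced, internal PCR, a backbone test and a Southern blot for copy number.

Where backbone remains, Cre excision is my first thing to try, though I cannot count it as proven on this insert. I will order loxP sites in the same orientation around the backbone, allow time for recloning, and bank only clones with confirmed removal.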